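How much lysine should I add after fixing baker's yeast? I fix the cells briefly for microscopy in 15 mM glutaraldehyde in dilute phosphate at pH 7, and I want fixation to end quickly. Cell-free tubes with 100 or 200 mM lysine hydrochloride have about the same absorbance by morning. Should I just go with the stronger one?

Stronger may be slower. Lysine hydrochloride adds salt, which can slow the reaction, and overnight readings hide the delay. Compare 20, 50, 100, 150 and 200 mM in cell-free fixative at pH 7, reading 437 nm every five minutes for half an hour. Include 50 mM plus 150 mM NaCl, since slowing there implicates salt. Divide all readings by the high doses' shared 24-hour absorbance, and pick the dose furthest along at your deadline, perhaps around 50 mM. Wash afterward. Color is only indirect evidence, so assay residual aldehyde if timing is critical.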